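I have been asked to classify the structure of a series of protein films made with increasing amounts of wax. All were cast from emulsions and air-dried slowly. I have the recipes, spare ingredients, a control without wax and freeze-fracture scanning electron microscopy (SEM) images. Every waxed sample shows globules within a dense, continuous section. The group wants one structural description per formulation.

Looking at both edges of a lipid-stained cross-section is the job I must do above all others. The existing images tell me that some wax is trapped inside, but they cannot account for the rest. Their contrast comes mainly from fracture texture, which may carry straight across a change in composition. Relying on them would tilt every label toward "dispersed."

That means fresh castings. I'll color the wax with Sudan III, emulsify it and follow the original drying schedule. A tube of each emulsion will stand at the same temperature until the films are dry, or longer. A red cream would alert me to separation, although it wouldn't locate the wax in the film. The underside could still carry the thicker band.

Once the films are dry, I'll examine sections at about 200× using differential interference contrast. Any rim that also appears on the control is no evidence of wax.

After that I'll mount two pieces of each film for SEM, one with the air side up and one inverted. At 1000–2500× I'll hunt for porous crust or uneven coating on protein particles, moving through several fields so that a bare patch doesn't fool me.

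Last come contact angle, gloss and water vapor permeability against the control. A duller, more water-repellent, less permeable film would fit surface wax, but roughness and lipid chemistry affect those properties too. Nor would a missing wax carbonyl peak in a surface infrared spectrum rule out a layer.

Where I see bands as well as globules, I'll write "partly stratified with some dispersed wax." I'll reserve "dispersed" for stain across the whole thickness with consistent surface checks. Support for missed layering is qualitative and limited to one protein–wax pairing, and fine droplets, emulsifiers or quick drying may prevent it. Each formulation therefore gets its own test.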